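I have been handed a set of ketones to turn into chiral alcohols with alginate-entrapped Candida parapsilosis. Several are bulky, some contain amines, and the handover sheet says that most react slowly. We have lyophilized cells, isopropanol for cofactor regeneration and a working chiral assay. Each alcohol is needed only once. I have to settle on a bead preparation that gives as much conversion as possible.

My main decision is the gelling ion. Habit says to use calcium and avoid zinc as toxic, but fresh zinc beads can take slow ketones substantially further, even after a long cure and with amines present. Zinc's weakness emerges on repeated reuse, with little activity left after about half a dozen cycles. I need single runs, so zinc is my first choice.

The reason for the advantage is untested. This yeast's carbonyl reductase is a zinc enzyme, though the gels might also differ in permeability. That enzyme can regenerate NADH from isopropanol, so the cells may not need to be alive.

I will make a calcium batch alongside as my control.

1. I dissolve 0.8 g sodium alginate in 40 mL water at 50 °C and let it cool.
2. I add 4 g lyophilized cells in 20 mL water and stir for an hour.
3. I split the slurry and drip it into chilled 2% w/v zinc chloride or calcium chloride, aiming for 1.5–2 mm beads.
4. I cure both batches for 12 hours, then wash them three times in 50 mM Tris at pH 7.5.
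5. I shake 0.3 g beads per mL of 25 mM Tris, pH 7.0, with 10 mM ketone and 4% v/v isopropanol at 30 °C.
6. I measure conversion at 2, 4, 8 and 24 hours and confirm enantiomeric excess before scaling up.

I also need free cells at identical biomass and ketone concentration, or I could mistake a loading difference for a benefit of entrapment.

The recipe is unoptimized and its support is narrow, so my own time courses will decide for each ketone. Any fast ones will probably tie. If the job later calls for extended reuse, I will favor calcium, and if it moves to glucose regeneration or a zinc-independent reductase, I cannot assume zinc will lead.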